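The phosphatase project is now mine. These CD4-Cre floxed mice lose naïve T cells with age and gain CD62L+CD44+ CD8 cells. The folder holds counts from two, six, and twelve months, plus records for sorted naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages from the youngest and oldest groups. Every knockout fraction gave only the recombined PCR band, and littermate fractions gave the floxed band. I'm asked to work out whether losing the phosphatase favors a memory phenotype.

This pattern can mislead when deletion puts T cells at a disadvantage and the few that Cre missed expand to replace them. In that case the CD44-high fractions carry the floxed allele. Here those very fractions show only the recombined allele, in both lineages and at both ages, and the littermates show that the assay detects the floxed one. The accumulating cells are mutant. I can use the counts as they stand and move on to the biology.

First, I'll plot absolute numbers for each subset against age, with one point per mouse. I need to know how much of the gain is extra cells and how much is a shrinking denominator.

Second, I'll stain for CD122, CD49d, and Eomes. High CD122 and Eomes with low CD49d would fit a virtual memory phenotype in the CD8 population.

Third, I'll give young mice BrdU for 14 days and follow the label through a 60-day chase. This should help separate reduced naïve cell production from poor persistence. Labeled cells can leave the naïve gate by converting as well as by dying, so I'll follow the CD44-high gates too.

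Fourth, I'll transfer dye-labeled naïve cells from young knockouts and controls into Rag-deficient hosts. I'll check homing at day 2, then division and CD44 at days 4 to 7. Control cells also turn CD44-high in these hosts, so the comparison between genotypes is what counts.

Fifth, I'll put congenically marked naïve cells into normal hosts. If mutants convert more than controls where there is no empty space, that favors an intrinsic shift in differentiation. Conversion only in empty hosts would favor homeostatic expansion.

Any claim about maintaining true memory would need inducible deletion after a primary response. My working summary is that phosphatase-deficient CD8 cells with a memory phenotype accumulate, and these experiments will address how.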